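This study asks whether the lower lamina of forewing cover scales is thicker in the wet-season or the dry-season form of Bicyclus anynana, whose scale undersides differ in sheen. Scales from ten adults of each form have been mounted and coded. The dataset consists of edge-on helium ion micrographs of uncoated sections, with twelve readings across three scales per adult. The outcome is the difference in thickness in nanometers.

We will average the readings within each adult and compare forms by Welch's t-test, reporting the unadjusted difference and its 95% confidence interval.

Calibration becomes necessary when converting between sections and spectra, because measured reflectance features can lie 40–80 nm redward of calculated ones, mimicking 20–25 nm of extra lamina. Reports of that shift are inconsistent across labs, so any later optical work should check it with paired measurements. Here every value comes directly from a section and no wavelength is predicted, so we will apply no offset.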